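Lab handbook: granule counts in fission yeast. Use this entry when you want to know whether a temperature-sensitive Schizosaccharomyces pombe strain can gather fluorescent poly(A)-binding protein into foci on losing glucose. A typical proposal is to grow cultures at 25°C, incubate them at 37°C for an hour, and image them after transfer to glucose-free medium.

A quick count could blame the mutation for something the incubator did. In budding yeast grown in YPD at 25°C, an hour at 37°C is enough to inhibit Pab1-GFP granules scored after 10 minutes without glucose. Whether fission yeast shares this response is an open question.

1. Heat wild type for 0, 10 or 60 minutes, because this isolates the effect of temperature.
2. Starve it and image at your usual time and a later one, to distinguish delay from lasting suppression. Include fed samples to reveal foci caused by heat alone.
3. Compare with unheated cells at their peak, since a fading response makes a misleading standard.
4. If the hour suppresses foci, try 10 minutes in prewarmed medium or promoter shutoff without heat. Both can expose defects in budding yeast, but need validating here.
5. Verify loss of activity or protein, because incomplete inactivation can leave granules looking normal.

Keep the hour if wild type responds fully. Otherwise, adopt a treatment that disables the protein and leaves wild-type induction intact.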